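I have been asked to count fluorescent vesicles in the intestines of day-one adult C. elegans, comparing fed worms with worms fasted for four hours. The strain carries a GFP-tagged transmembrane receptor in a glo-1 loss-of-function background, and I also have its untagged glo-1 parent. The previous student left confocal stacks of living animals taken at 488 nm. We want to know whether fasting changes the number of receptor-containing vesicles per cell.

A hasty count would overstate the vesicle number if it included gut granules, which glow at 488 nm without any GFP. When those granules hide a membrane-anchored reporter, the remedy is a brief dip in 95°C water. That removes nearly all their fluorescence and generally spares the reporter, although it needs checking against live animals.

But these worms are glo-1 mutants, which fail to form the autofluorescent gut granules. The source of the false spots is missing, so I have no reason to heat them. Doing so would only round the lumen and give me another preparation to validate.

I will carry on with live imaging. I will mount fed and fasted worms in 3 mM levamisole and take stacks of the same intestinal cells at identical settings. The untagged parent will provide the ordinary background control for choosing one detection threshold. Then I will count vesicles with the file names hidden and compare the groups, treating each animal as one observation. My conclusion will apply to this genetic background.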